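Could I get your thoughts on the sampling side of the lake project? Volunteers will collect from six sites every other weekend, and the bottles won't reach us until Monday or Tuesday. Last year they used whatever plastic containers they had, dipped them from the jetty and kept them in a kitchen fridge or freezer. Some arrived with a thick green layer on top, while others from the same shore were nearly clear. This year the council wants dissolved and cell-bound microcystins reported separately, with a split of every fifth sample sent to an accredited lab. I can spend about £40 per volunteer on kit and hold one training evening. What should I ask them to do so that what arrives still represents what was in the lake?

Have them filter at the lakeside. Freezing bursts the cells, and days in a fridge can let them leak, so the two fractions need separating straight away.

Give each volunteer a PETG sampling bottle, amber glass vials, syringes, reusable 25 mm filter holders, GF/C filters, tubes, forceps, gloves and a cool bag with ice packs. Bought in bulk, that should be near your budget. Avoid household plastics, which can adsorb microcystins.

1. Sample the same marked spot at a similar time of day, about 20 cm down. Photograph the water and note the wind. Take any scum as a separate, labelled sample, since drifting scum probably explains much of last year's variation.
2. Invert the bottle gently ten times just before drawing from it, because the cells float.
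3. Filter 50 mL with light pressure. If it clogs, stop rather than force it, and always record the volume passed.
4. Let the first few millilitres go to waste, then half fill a vial. This is the dissolved fraction.
5. Fold the filter inwards into a tube. This is the cell-bound fraction.
6. Label both with site, date and volume, carry them home cold and dark, and freeze them, with the vial tilted and everything boxed away from food. Deliver them frozen.

For every fifth sample, have them prepare two sets from the same mixed bottle. Agree containers, volumes, holding times and method with the accredited lab before buying anything, as ELISA and LC-MS totals can differ. Include an occasional bottled water blank to check for carryover.

Spend the training evening having everyone filter green water, since seating the filter is the easiest step to get wrong. Cover handwashing, jetty safety and keeping dogs away from scum too.

If someone can't manage filtering, ask them to sample on Sunday, refrigerate without freezing and deliver on Monday, and flag that result. Anything frozen unfiltered can only be reported as total microcystins.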